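A phage stock can still contain two dissimilar phage genomes after at least three rounds of plaque purification and then cesium chloride banding, while showing only one particle form by electron microscopy. Both genomes can even turn up in lysate grown from a single plaque. Taking those steps as proof of purity would credit one phage with the traits of a mixture.

This is known from just one stock of short-tailed freshwater cyanophages, grown on Pseudanabaena. Other isolates purified the same way on that host yield one genome each. How often it happens is not established, nor whether it extends to other hosts or strictly lytic phages, so check any new isolate.

Why the genomes stay together is unknown. Both carry predicted lysogeny genes, and similar life cycles are one possible explanation. Another is that one genome comes from a prophage in the host, although its apparent absence from other stocks grown on that host weighs against this. The stock is mixed either way.

Sequence DNA from nuclease-treated, purified particles of the stock you use in your assays; one gradient band speaks only for that band. Assemble all clean reads de novo, and inspect every viral contig instead of keeping only the best one. Count the complete genomes, each with its own terminase and structural genes. This reveals a mixture that picking, banding and microscopy miss. Then map the reads back, because a scarce member may leave only unmapped reads, and close relatives may merge into one assembly with consistently mixed bases.

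If several genomes appear, design PCR primers specific to each; the large terminase gene is a workable target. Test lysates grown from single plaques, and test the uninfected host too, where a positive result suggests a prophage or a contaminated culture. If a plaque carries only one marker, regrowing and resequencing it is the first thing to try, but don't count on further picking to separate the members.

A narrow host range is no proof of purity either, since a mixed stock can reportedly be as host-specific as a single phage. Lysis by a mixture does not tell you which member is responsible.

Until you have sequenced, attribute host range and other traits to the stock. If one genome explains the viral reads without consistently mixed bases, treat the sequenced preparation as one phage within your detection limit and skip the mixture tests. If several genomes stay together, report them as co-occurring and keep attributing the traits to the stock.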